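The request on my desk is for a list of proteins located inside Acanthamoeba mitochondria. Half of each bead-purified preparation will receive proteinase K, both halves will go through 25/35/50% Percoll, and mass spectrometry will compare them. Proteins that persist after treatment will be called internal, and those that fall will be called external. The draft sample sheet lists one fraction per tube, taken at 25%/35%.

Before I interpret any ratio, I need both samples to contain the bulk of the mitochondria. Sampling at the same height looks like a fair comparison, but digested mitochondria can travel on to 35%/50% with both membranes whole. They probably shed buoyant scraps of other organelles, while the beads make no difference to the interface. The draft could have me comparing a full control band with leftovers. True matrix proteins would seem depleted, and I would call them external. Normalizing cannot make those leftovers representative.

I am changing the sheet to two fractions per tube, about 2 mL from each interface, drawn by syringe through the side. Before booking the spectrometer, I will blot them for a matrix marker, an intermembrane-space marker and markers of other organelles, and confirm integrity by protease protection.

I expect to compare the treated lower band with the untreated upper band. Since the shift has been described in just one strain, the blots will settle the pairing. I must also remember that a protein lost from the lower band may have left on a detached membrane, so loss alone does not place it on the mitochondrial surface.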